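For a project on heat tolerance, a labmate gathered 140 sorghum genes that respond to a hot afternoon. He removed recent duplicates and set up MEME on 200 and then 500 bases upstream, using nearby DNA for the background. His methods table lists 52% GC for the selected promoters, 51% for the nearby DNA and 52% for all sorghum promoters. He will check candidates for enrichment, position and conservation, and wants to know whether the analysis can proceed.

Training a single background on nearby DNA is standard practice, and its weakness is that it can absorb real motifs that share an unusual base bias with the promoters. That is how homeodomain sites can vanish from searches of AT-rich gene families, where it pays to add a genome-wide promoter background and combine the findings. His table shows no such bias, however. Both his promoters and his training sequence have essentially the GC content of sorghum promoters at large, so a genome-wide model would bring nearly the same expectations.

I would approve the analysis as designed. He should finish the searches and carry out his planned checks, comparing site counts with dinucleotide-preserving shuffles, proximal counts with those in an equal upstream window, and conservation within sites with that outside them. The p-values need adjusting for the number of motifs, and a position plot will catch narrow peaks that window counts overlook. Recovering the familiar heat shock element would be a useful sign that his settings work.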